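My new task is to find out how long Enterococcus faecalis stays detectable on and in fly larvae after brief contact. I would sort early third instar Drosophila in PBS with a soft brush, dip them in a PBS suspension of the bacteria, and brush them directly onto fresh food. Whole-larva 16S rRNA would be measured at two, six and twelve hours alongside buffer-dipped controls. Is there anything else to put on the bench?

I need nothing extra. PBS becomes a concern at this age when larvae are punctured in it, because gut and fat body can burst through the wound. That is when I would try mineral oil. Here the only tool touching them is a soft brush, and the body wall stays whole until harvest, so there is no opening for organs to escape through. Buffer is the right liquid for sorting and coating intact animals. I will sort and dip in PBS, move them to food, and start the clock.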